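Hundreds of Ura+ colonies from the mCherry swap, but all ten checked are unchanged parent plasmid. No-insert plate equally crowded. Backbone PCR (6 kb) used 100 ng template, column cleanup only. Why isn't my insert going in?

Your colonies almost certainly come from leftover template. Intact plasmid survives column cleanup and transforms yeast very efficiently, swamping any recombinants, which explains the crowded no-insert plate. Your insert may be fine.

Repeat the backbone PCR with about 1 ng of template, add 1 µL of DpnI per 50 µL for one to two hours at 37 °C, then purify. Treating your existing product is also worth trying. Transform 100 ng with a threefold molar excess of insert, and screen by junction PCR once that plate clearly outnumbers the no-insert control.

If background persists, cut the template within the region being replaced and gel-purify the PCR product. If both plates are nearly empty, check that mCherry shares 30 to 40 bp with each backbone end. If it does, try another polymerase for the backbone, since long products may have incomplete ends despite looking the right size.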